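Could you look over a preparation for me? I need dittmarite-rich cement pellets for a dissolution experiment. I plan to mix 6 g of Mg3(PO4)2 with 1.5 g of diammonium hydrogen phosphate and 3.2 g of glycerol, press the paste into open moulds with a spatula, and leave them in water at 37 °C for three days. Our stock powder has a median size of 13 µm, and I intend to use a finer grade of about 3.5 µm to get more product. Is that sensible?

Yes, go fine. Fine milling causes trouble in this glycerol paste when the goal is struvite, since moving from 13 µm to 3.5 µm removes about nine tenths of that phase at three days. You want dittmarite, and the same change roughly triples it.

Mill 125 g of Mg3(PO4)2 for 16 h in 125 mL of ethanol with 100 zirconia balls of 7–10 mm. Dry the powder and confirm that its median size is near 3.5 µm. Mix it in the amounts you propose, fill the moulds, and immerse them at 37 °C. After three days, record the composition of a pellet by X-ray diffraction. Expect a substantial share of unreacted Mg3(PO4)2, which finer milling does not reduce, and allow for it when you interpret the dissolution data.

The fine paste takes more than twice the force to inject, but that is no obstacle when you fill moulds with a spatula. It also holds together better under water. Make the pellets from the 3.5 µm powder as planned.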